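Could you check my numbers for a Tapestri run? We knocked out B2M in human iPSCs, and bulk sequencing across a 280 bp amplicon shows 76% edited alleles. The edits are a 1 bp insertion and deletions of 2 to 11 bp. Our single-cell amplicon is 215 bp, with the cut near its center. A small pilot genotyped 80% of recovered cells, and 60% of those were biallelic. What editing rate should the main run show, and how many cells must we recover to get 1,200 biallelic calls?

Expect about 76% edited alleles, and aim to recover at least 2,500 cells.

The bulk rate can be a poor forecast when a guide makes many deletions longer than about 40 bp, since a short droplet amplicon may under-report them even with both primer sites present. Your largest deletion is 11 bp. It leaves a 204 bp product, well above the rough 170 bp warning level and within the normal range for a panel. Your small-indel frequency is therefore your whole editing rate, and you can use it directly with the amplicon you have.

For the cell count, divide the number of calls you need by the measured biallelic fraction and the genotyping rate. That gives 1,200 / (0.60 × 0.80) = 2,500 recovered cells. Convert this to a loading number using your facility's usual capture efficiency, and add your normal margin for variation between runs.

Then go ahead with standard filters. When you compare the result with bulk, count edited alleles in both assays, since the percentage of cells carrying any edit is a different quantity.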